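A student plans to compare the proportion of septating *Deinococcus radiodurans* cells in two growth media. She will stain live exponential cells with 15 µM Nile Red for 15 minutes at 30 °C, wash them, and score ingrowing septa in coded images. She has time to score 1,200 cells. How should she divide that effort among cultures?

Replication is worthwhile only if the stain reveals the structure being counted. A probe that has to be incorporated can miss a region that is actively growing. In this species, a half-hour pulse of the wall probe BADA leaves septa essentially dark, for unknown reasons, and no number of replicates would repair the resulting undercount.

Her stain, however, needs no incorporation into wall. Nile Red diffuses through membranes and reveals all the septa, so the images can be scored as planned.

She should grow four independent cultures in each medium and score 150 cells from each, sampling at matched density and handling both media in every session. She then calculates one proportion per culture and compares the media with cultures as the replicates.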